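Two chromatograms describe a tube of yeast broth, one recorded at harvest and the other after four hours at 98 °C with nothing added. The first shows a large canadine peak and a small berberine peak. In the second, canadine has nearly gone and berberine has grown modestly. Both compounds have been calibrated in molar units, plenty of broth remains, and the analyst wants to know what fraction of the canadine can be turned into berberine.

Canadine's signal disappears at the first oxidation step, whereas berberine appears only after four electrons have been removed. Therefore, canadine consumed equals new berberine plus intermediates plus true loss. Two chromatograms of these compounds cannot separate the last two terms, and much of the gap is probably recoverable. Extending four hours to 36 can roughly quadruple product.

Accordingly, heat replicate capped aliquots, sampling every twelve hours until berberine stops rising beyond replicate error. Then calculate yield as (final berberine − starting berberine)/starting canadine. This must be measured locally, since it ranges from about a third to 80%.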